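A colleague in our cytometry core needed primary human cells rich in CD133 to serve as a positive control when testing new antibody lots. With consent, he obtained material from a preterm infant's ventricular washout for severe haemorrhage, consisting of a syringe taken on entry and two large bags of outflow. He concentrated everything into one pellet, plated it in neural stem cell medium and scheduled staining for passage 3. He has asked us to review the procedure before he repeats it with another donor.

The step to change is the merging of the syringe with the bags. A positive control needs a high proportion of positive cells, and the undiluted bloody CSF is the better source. It typically grows into a culture in which more than half the cells carry CD133, whereas washout fluid gives nearer a quarter. That difference is present after three passages, so the medium cannot be trusted to undo the mixing.

For the next donor, he should confirm that the entry syringe is filled before irrigation begins. He should centrifuge its contents alone for 10 minutes at 370 × g and establish the control stock from that pellet. The bags can supply an independent reserve culture. Staining both at the same passage with a trusted antibody lot would also test this advice, which has only a narrow evidence base.

His existing culture may still be useful, although it is probably less pure than it could have been. He should measure it as scheduled and, if the positive fraction is too low, enrich the expanded cells by magnetic CD133 sorting.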